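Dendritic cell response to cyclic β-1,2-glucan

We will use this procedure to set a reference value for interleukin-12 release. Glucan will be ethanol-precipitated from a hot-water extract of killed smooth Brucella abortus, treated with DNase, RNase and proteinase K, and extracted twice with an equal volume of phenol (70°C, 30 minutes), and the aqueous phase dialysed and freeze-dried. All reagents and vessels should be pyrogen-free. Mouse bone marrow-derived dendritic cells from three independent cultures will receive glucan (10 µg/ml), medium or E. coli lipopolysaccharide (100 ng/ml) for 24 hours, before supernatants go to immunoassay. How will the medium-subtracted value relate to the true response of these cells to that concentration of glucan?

Let's follow what could travel with the glucan. The obvious candidate is Brucella lipopolysaccharide, which survives heat, nucleases and protease. Unusually, though, the smooth Brucella form partitions mainly into hot phenol, so keeping the aqueous phase through two extractions removes most of it. Its lipid A is also a weak TLR4 agonist, roughly hundreds of times less potent or more than that of E. coli. If we allow 1% carryover, we have 100 ng/ml, well below the microgram-per-millilitre levels generally needed for substantial activation. We would need gross contamination to shift the result much.

What about other bacterial stimulants? Nucleases and dialysis remove nucleic acids, while protease and phenol deplete lipoproteins, so little activity should remain. Pyrogen-free handling keeps out more potent environmental endotoxin.

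Could we underestimate the response instead? Dialysis should clear the phenol. The glucan is only about 3 to 4 kDa, so we want a low-cutoff membrane, but any loss reduces yield without changing a dose weighed after drying.

We should therefore expect the medium-subtracted value to approximate the true interleukin-12 response to 10 µg/ml glucan, with no substantial bias or correction for endotoxin. We should specify whether the reference value is for p40 or p70.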